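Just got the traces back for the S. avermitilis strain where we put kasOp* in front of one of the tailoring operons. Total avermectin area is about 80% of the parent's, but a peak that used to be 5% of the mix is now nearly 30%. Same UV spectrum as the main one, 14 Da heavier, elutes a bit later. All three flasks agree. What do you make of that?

My best bet is extra O-methylation at C5, turning a B-series avermectin into its A-series partner. If your main peak is B1a, that would be A1a. An added methyl explains the 14 Da, the unchanged chromophore and the later elution, and the parent already makes some.

The possibilities, in order, are these.

1. You have raised expression of AveD, the C5 O-methyltransferase. This is very likely if kasOp* drives the aveD and aveF operon. Other B components should have shifted too, so look for a matching rise in A2a relative to B2a.

2. The starter unit balance has changed. The a and b components also differ by 14 Da, with a eluting later, but this only fits if your main peak is a b component, which would be unusual. A tailoring promoter is also less likely to have that effect.

The quickest check is MS/MS on both peaks, comparing the same adduct. With C5 methylation, the sugar fragments and the spiroketal fragment carrying the C25 side chain stay unchanged, while fragments containing C5 gain 14. A starter unit difference shifts the spiroketal fragment instead. Co-injection with an authentic standard would support the assignment. If it remains ambiguous, purify a milligram or two and look for an extra methoxy signal with an HMBC correlation to C5.

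The change is real in absolute terms as well: 30% of 80% is 24% of the parent's total, nearly five times the original amount. I'd read less into the 20% fall in total area until you have normalized to biomass and compared it with the scatter among parent flasks. If your three flasks came from one clone, repeat with two independent ones.

If you want the A series, the edit has worked. If you want B1a, restore the native promoter, or inactivate aveD in frame while preserving aveF expression, since losing that ketoreductase gives 5-oxo avermectins.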